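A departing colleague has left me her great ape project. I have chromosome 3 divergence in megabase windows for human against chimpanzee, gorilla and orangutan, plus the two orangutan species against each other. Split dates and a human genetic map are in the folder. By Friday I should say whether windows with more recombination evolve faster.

The ends could decide my answer, since they recombine heavily and tend to diverge faster. Removing them might actually flip the sign. If my divergence plots turn upward there, I will compute each pair's divergence–recombination covariance for both the full chromosome and its middle half, vary that boundary, and plot both against split time. An interior covariance sinking further below zero would mean slower substitution with more recombination, possibly through purifying selection. I will report the two separately. Support elsewhere is mixed, so I should check another chromosome too.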